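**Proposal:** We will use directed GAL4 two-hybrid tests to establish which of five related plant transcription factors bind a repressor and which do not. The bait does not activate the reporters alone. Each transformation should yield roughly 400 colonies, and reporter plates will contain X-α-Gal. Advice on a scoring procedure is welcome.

**Review:** Bait autoactivation, the customary objection, is already excluded. My concern is that each yes or no summarises a population whose members may disagree. An effect confined to one portion fades when judged with the rest. Worm lifespan tests suffer this when a diet changes early mortality and later deaths wash out the difference.

Here the informative portion may be small, because an authentic interaction can activate reporters in only 5–20% of colonies. Pooling, picking a few or demanding uniform growth could make the repressor appear more selective than it is.

Please specify 50–100 separately patched colonies per pair, and 100 wherever you will report a negative. Include equal numbers of both empty-vector controls, and check viability on plasmid-selection plates. Tabulate the fraction that grows and turns blue. Require the excess over controls to recur after a new transformation, and confirm infrequent positives by pull-down.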